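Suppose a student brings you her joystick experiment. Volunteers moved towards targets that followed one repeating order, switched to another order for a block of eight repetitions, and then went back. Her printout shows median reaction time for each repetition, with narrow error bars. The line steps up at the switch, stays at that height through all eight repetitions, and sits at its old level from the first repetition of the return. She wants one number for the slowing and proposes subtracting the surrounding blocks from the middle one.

What would make us hesitate? That subtraction gets into trouble when behaviour changes inside the blocks. People can begin adapting to a replacement order after two or three repetitions, and then you see a peak that falls away. They can also need a few repetitions to settle when the old order comes back, and then the return starts slow. Pool over either pattern and you underestimate the initial disruption.

Now look at her line. The eighth repetition is as slow as the first, and the return is immediately back at baseline. The error bars are tight enough that a substantial slope would show. Each block is well described by a single value.

So tell her to go ahead. For each volunteer, she takes the median correct reaction time for the entire transfer block and subtracts the average of the two neighbouring block medians. Then she reports the group mean and its confidence interval. Using all the trials gives her a more precise estimate than a short early window would, and there is nothing here to gain by discarding any.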